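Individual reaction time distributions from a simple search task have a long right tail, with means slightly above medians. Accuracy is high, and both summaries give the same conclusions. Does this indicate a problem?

No, this is what healthy reaction time data look like. There is a floor on how quickly someone can see a display and respond, but no comparable ceiling, so occasional slow trials stretch the right tail and pull the mean above the median. With high accuracy and both summaries agreeing, you can go ahead with the analysis.

- Keep whichever summary you planned as the primary one, and mention that the other gave the same result. If you had no plan, mean correct RT per participant and condition is conventional.
- For a t test or ANOVA on participant means, skew in single trials is rarely a concern, because the averages are much closer to normal. For a trial-level mixed model, log RT usually gives better residuals, though it tests proportional effects. Keep search slopes in raw milliseconds per item.
- There is no need to trim away the tail. Removing anticipations under about 150 to 200 ms and obvious lapses of several seconds is enough. Use the same rule in every condition, and report the percentage removed alongside the error rates.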